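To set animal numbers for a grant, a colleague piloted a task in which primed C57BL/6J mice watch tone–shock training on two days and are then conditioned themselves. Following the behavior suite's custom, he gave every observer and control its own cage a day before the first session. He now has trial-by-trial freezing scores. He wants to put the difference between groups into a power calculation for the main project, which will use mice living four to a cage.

These scores arise from both what the mice watched and how they lived. Isolation beginning a day before observation can depress acquisition in C57BL/6J observers, so this pilot may misstate the effect in grouped mice. Isolating controls too does not guarantee that the loss cancels. He should repeat it with familiar cagemates together before and between sessions, separating them only briefly for procedures, and calculate power from that difference and variance. Because the evidence is sparse, adding isolated observers and controls alongside would show whether housing changes the boost.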